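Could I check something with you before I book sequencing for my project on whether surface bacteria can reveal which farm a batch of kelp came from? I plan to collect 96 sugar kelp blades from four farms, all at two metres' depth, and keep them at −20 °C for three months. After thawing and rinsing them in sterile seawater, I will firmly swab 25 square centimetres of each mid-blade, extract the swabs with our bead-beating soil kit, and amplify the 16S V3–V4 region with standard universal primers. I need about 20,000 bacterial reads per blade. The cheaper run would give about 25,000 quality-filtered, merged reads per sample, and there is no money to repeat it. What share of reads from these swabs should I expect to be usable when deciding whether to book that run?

You need 20,000 out of 25,000 reads, or 80%, to be bacterial, even before allowing for uneven depth between samples. Quality filtering and merging are already counted, so the main question is what else will amplify.

Reagent contaminants should be minor if the swabs collect a reasonable biofilm. Kelp alginate and phenolics can inhibit PCR, but your soil kit helps with that, and inhibition chiefly affects whether a library forms at all.

Kelp's own DNA is harder to dismiss. Standard V3–V4 primers amplify chloroplast 16S, and those reads pass quality filters. A gentle swab of fresh kelp can give mostly bacteria, but your blades will have been frozen and thawed, which ruptures cells, and their outermost cell layer is rich in chloroplasts. Rinsing may remove some released material, but it also removes loose bacteria and leaves damaged tissue under the swab.

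Pressing harder could then make things worse. Once the thin biofilm is collected, further rubbing adds mainly kelp, with many plastid genome copies per cell. Bead beating extracts both, and they compete for a fixed number of reads, so a higher DNA yield could mean fewer bacterial reads.

I cannot give you a dependable share without a measurement. My rough planning guess is half or less, with some blades possibly far lower. Even half gives only 25,000 × 0.5 = 12,500 bacterial reads. I am unsure of the actual fraction, but fairly confident that you cannot rely on 80% across the blades.

Don't book the run on this protocol yet. Instead, swab the blades gently while fresh and freeze the swabs, which I expect to raise the bacterial share substantially. Then measure the chloroplast fraction in a few swabs from each farm, ideally as a small addition to someone else's run. Book the cheaper option only if those come back comfortably above 80% bacterial.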